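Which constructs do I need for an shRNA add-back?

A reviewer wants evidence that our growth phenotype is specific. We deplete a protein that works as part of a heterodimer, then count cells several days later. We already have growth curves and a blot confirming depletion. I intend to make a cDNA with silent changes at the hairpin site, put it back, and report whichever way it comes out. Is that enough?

Many subunits are soluble or active only when bound to their partner, and a cell may have little partner to spare. Your cDNA could produce plenty of protein without restoring growth, although the hairpin never touched the other gene. You might then wrongly report a real phenotype as off-target.

Clone the partner too, and set up these five conditions:

1. Give the non-targeting hairpin with empty vector.
2. Give your hairpin with empty vector.
3. Give your hairpin with the resistant target.
4. Give your hairpin with the partner.
5. Give your hairpin with both subunits, expressed in the same cells.

The fifth is the essential addition. If it rises above the second and approaches the first while neither single cDNA does, you have evidence for a specific effect that depends on the partner. Use the lowest target dose that fully rescues, and check whether the partner or the pair alters growth without knockdown.

Direct evidence for this behaviour is narrow, and your protein may manage alone. You can check by seeing whether co-expression increases its soluble fraction.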